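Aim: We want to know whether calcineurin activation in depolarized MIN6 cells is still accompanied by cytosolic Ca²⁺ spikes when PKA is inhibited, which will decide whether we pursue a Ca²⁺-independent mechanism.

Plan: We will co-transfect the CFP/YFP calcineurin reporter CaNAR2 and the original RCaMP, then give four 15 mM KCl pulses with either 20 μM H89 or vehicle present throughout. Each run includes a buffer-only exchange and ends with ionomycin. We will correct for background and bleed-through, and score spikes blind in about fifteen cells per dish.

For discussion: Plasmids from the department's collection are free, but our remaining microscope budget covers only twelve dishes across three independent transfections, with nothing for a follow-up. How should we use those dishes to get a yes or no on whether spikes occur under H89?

The Ca²⁺ that enters during a KCl pulse is mostly bound by buffers, taken into organelles or pumped out, and RCaMP sees only what stays free. PKA supports Ca²⁺ entry through L-type channels, so we should expect H89 to shrink that remainder. The original RCaMP needs roughly micromolar Ca²⁺ for a half-maximal response, whereas calmodulin can activate calcineurin during smaller cytosolic rises, especially near channels. With PKA inhibited, dephosphorylated CaNAR2 may also be rephosphorylated more slowly, letting weak activation build into a strong signal.

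We could therefore see CaNAR2 rise over a flat red trace while the mechanism remains entirely Ca²⁺ dependent. That is the result that would send us after the wrong project, and more dishes with the same sensor would only repeat it.

Ionomycin would not expose the problem, because responding to a flood of Ca²⁺ says little about detecting a rise of one or two hundred nanomolar. Our other controls do their jobs. The buffer exchange reveals addition artifacts, bleed-through correction keeps CaNAR2 changes from passing as spikes, and blinding protects the scoring. None of them recovers a missed spike.

A more sensitive indicator could. YC-Nano50 has the affinity, but it shares CaNAR2's colors, so we would lose the comparison within each cell. The red sensor jRGECO1a can brighten under the blue light used for CFP. By contrast, jRCaMP1a avoids that artifact and responds half-maximally near 200 nM. It is slow and will buffer some Ca²⁺, but it should follow KCl pulses, and CaNAR2 will show whether calcineurin still responds.

We should get jRCaMP1a, from the collection or by borrowing, before booking any time, and pair it with CaNAR2 in all twelve dishes, using two H89 and two vehicle dishes per transfection. Rises locked to KCl under H89 across the three transfections would be a confident yes, which is the outcome we think more likely. Flat traces in cells that still activate calcineurin, alongside clear vehicle spikes, would be a reasonably firm no for cell-wide spikes, though they would leave Ca²⁺ confined to channel mouths as a possible trigger.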